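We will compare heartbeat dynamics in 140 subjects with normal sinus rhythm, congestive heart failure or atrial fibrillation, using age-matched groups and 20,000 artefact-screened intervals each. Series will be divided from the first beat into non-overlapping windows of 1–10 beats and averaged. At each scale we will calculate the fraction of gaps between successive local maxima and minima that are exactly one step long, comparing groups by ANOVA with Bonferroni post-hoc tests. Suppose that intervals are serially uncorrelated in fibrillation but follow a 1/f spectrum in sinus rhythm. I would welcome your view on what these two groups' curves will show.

Your index depends only on the sequence of rises and falls, so each processing step matters only if it changes that sequence systematically. Non-overlapping averaging reduces variance, which the index ignores, and leaves independent values independent. For these, turning points occur with probability 2/3 and two consecutive turning points with probability 5/12, giving a one-step fraction of 5/8. Averaging a 1/f series approximately preserves its correlations and its longer runs.

Starting at the first beat is arbitrary, and another offset would change individual extrema. However, neither process is synchronized to that start, so the expected fraction stays the same. Even scale 10 leaves 2,000 points and over a thousand gaps, giving sampling noise of roughly 0.015 per subject against a likely group difference near 0.1.

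Recording resolution and artefact screening can also alter the sequence, by creating ties and joining beats that were not neighbors. Occasional joins affect few gaps. Ties need a consistent rule and matter mostly for sinus rhythm at scale 1, becoming rarer with averaging. Neither is likely to erase the separation across scales.

Treating the fibrillation intervals as effectively independent, you should see a flat curve near 0.625. Sinus rhythm should be lower and also nearly flat, at roughly 0.52–0.54 for Gaussian 1/f fluctuations. Breathing may add structure at the shortest scales in real recordings, but under your assumptions the curves stay clearly separated from scale 1 to 10, without crossing.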